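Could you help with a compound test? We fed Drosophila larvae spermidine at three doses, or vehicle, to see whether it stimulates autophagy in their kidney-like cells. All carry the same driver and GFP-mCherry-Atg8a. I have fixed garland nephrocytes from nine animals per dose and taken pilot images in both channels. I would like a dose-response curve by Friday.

A quick spot count could turn your curve upside down. Garland cells apparently destroy this reporter so fast that stimulating autophagy leaves them faint, without large vesicles to count. Their irregular mCherry also makes color ratios unsafe.

Build the curve from GFP across the entire cell. Image everything at one setting that keeps faint cells detectable and bright cells unsaturated. Trace cells at a consistent depth, subtract background from their mean GFP, and average a consistently chosen set per larva. Divide each larva's value by the mean of the vehicle larvae and plot that against dose, with animals as replicates. **A falling curve suggests rising autophagy.**

Labs have had mixed results with this readout, and its support comes from genetic manipulations, so verify it for your feeding experiment. Against a matched neutral RNAi, Tor RNAi should dim the cells and Atg5 RNAi should brighten them. A compound could also alter reporter synthesis, so feed it to larvae expressing plain GFP, and confirm an effective dose by electron microscopy.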